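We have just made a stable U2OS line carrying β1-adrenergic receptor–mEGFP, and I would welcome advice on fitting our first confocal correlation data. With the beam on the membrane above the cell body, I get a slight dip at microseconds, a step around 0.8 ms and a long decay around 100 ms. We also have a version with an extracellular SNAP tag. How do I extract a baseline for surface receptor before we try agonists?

Give each feature its own term: G = (1/N) × photophysics × [(1 − f) × slow 2D diffusion + f × fast 3D diffusion] + offset. Begin the photophysical time at 5–10 µs and constrain it to stay well short of the middle step.

That step is easily mistaken for blinking. However, your detection volume is roughly two hundred times deeper than the membrane, so it also catches receptor travelling on membranes inside the cell, even if every tag remains attached. A blinking model would put that receptor into your surface baseline.

Support for this picture comes from transient expression, so verify it in your stable line. Spend your next session doubling the pinhole diameter on a few cells. Both diffusion times should increase while the microsecond dip stays in place. If the 0.8 ms step also stays, model it as photophysics.

For further confirmation, label the SNAP version with an impermeant dye, which should remove most of f. Once satisfied, take surface mobility from the slow term and surface number as (1 − f)N, provided both pools have equal brightness.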